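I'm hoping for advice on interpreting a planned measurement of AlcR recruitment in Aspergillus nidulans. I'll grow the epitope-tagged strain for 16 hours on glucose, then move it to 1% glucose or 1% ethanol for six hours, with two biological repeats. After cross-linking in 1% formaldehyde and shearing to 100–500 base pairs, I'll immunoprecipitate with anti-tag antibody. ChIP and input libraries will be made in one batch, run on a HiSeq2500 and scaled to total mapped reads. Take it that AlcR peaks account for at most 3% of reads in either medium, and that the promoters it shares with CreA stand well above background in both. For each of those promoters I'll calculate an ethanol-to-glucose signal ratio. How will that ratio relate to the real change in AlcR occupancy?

I'll start with the scaling, because dividing by total reads can distort a comparison when the bound fraction changes greatly. AlcR should be much more abundant and active on ethanol, so its peaks will take a larger share. But with that share capped at 3%, background makes up 97 to 100% of both libraries. The resulting bias is at most about 3%, which is negligible beside a twofold change.

That means I'm effectively measuring each promoter against background, so I next wonder whether recovery or library bias could differ between media. Length and GC biases largely cancel when I compare the same sequence in libraries made together, and the inputs will reveal differences in shearing. Immunoprecipitation efficiency can vary between samples, but with the same strain, antibody and fixation I'd roughly expect tens of percent, which would blur small changes without creating severalfold ones.

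I also consider background within each peak, which pulls ratios towards one. That would be serious if glucose binding were barely detectable, but these promoters stand well above background in both media. Peaks at ten and forty times background give a raw ratio of 4, against about 4.3 after subtraction.

So I expect your ratio to track the real fold change in average AlcR occupancy, in both direction and approximate size, with slight compression that subtracting local background will reduce. No spike-in is needed for that reading. It measures relative recruitment, and attributing a rise to CreA leaving would need separate evidence.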